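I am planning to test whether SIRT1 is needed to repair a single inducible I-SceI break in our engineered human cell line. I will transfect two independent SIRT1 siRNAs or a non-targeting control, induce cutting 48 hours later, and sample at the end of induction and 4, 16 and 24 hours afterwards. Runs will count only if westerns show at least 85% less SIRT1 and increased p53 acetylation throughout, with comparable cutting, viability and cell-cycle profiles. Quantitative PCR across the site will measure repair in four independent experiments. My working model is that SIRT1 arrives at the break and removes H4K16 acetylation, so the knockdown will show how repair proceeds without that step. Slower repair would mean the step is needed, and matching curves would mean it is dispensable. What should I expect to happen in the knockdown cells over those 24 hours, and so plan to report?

Your acceptance rules remove several ordinary sources of confusion. Two siRNAs make a shared off-target effect unlikely, and matched viability and cell-cycle profiles argue against selective death or a shift in the repair pathways available. PCR across the site also counts molecules that were never cut, but comparable cutting gives the curves a common starting point.

The harder question is whether these cells will actually lack the step you care about. A western averages SIRT1 over the whole cell, and p53 acetylation shows that activity has become limiting for a substrate spread through the nucleus. Neither reports on the small stretch of chromatin around one break. Up to 15% of the protein remains, potentially thousands of molecules, and there is only one induced site to supply. If SIRT1 is recruited as your model proposes, that remainder could still accumulate there in sufficient amounts, perhaps somewhat later.

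Follow that through your time course. H4K16 acetylation might start higher and fall more slowly, yet still be removed in time for repair. A delay that opened after 4 hours and closed by 16 would escape your sampling altogether. Other deacetylases, including HDAC1 and HDAC2, can also remove this mark. You could therefore get matching curves from cells that all performed the step, and wrongly call it dispensable. Slower repair would implicate SIRT1, though not necessarily through H4K16, since it also acts on repair proteins.

My expectation is that residual SIRT1 will still reach the break, local acetylation will fall, and repair will be close to control by 24 hours, possibly after a lag. I am only moderately confident of that outcome, but much surer that the westerns cannot exclude it.

Run the experiment with one addition, chromatin immunoprecipitation beside the break for SIRT1 and for acetylated H4K16 relative to total H4, before cutting and at each time point. Plan to report repair under partial SIRT1 depletion, and reserve the word dispensable for normal repair with the mark demonstrably retained.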